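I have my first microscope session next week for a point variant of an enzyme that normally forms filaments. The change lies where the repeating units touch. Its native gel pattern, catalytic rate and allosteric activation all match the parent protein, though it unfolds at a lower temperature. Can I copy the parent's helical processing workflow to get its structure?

Begin with single-particle picking. An altered contact and reduced stability warn that your grids may hold mostly free units, which tracing would miss. Such units can be fully active and regulated unless catalysis requires polymerization, and gel bands do not prove filaments exist in ice.

Blob-pick at one unit's size, box at 1.5–2 times its length, add a larger pick for pairs, and leave helical symmetry off. Evidence here is limited, so compare micrographs with identically frozen parent protein, and add tracing if your variant shows filaments.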